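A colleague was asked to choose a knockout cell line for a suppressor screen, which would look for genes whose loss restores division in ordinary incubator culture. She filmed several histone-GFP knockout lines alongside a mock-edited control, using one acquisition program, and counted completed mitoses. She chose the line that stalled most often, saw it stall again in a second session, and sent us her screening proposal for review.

The screen needs a division defect that exists in the incubator, and the proposal has not yet shown one. A shared acquisition program equalizes exposure, but a knockout can increase the damage that exposure does. Choosing the worst performer on film may even favor the most light-sensitive line. The screen could then have nothing to suppress. A second session offers no protection, since the same sensitivity would recur.

Before ordering the library, she should do the following.

1. Compare the filmed control with its usual division rate in culture. Slower progress would point to imaging or handling stress, though normal progress would not clear the knockouts.

2. Plate each candidate and the control in duplicate, filming one plate and leaving its twin in the incubator. Reporter, density, medium and timing must match. This is the step on which the decision rests.

3. Score all plates together by a method that needs no movie. For example, seed isolated single cells at mapped positions, then fix them and count the fraction that have divided. Stain DNA to confirm separate daughter nuclei.

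4. For each candidate, calculate the control fraction minus the knockout fraction, once for filmed plates and once for unfilmed plates. The first deficit minus the second estimates the part that depends on imaging. Its approximate standard error is √[Σ p(1−p)/n] across the four groups, where p is the fraction dividing and n is the number of starting cells. Check that independent platings agree.

5. Rank the lines by their unfilmed deficits. Drop a line if its confidence interval excludes a defect large enough to screen against, and gather more cells if the interval is wide.

6. If a failure appears only on film, keep a plate on the stage without illumination to tell light from chamber effects. Lower the exposure or fix the chamber, and confirm recovery before using movies to validate hits.

Her chosen line may still win, but approval should wait for the unfilmed plates.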